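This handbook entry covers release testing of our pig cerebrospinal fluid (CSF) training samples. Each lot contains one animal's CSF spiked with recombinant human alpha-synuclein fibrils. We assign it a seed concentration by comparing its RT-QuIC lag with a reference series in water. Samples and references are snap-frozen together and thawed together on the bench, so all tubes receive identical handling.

The tubes share a freezing history but have different diluents. In water, one cycle can markedly shorten lags, and five shorten them further. In CSF, no obvious change is expected. This rests on one laboratory's work and needs confirming for pig material.

1. Make references on the day from single-use concentrate, because thawed water dilutions can run early and make lots seem weak.
2. Dilute them in seed-negative pig CSF, because CSF can either promote or inhibit seeding, with no consistent direction between laboratories.
3. Add the same dose to several animals' CSF and to water. The spread shows how approximate comparisons between lots will be.
4. When validating a fibril batch, compare full series in both liquids after zero, one and five cycles. Include replicates and unseeded wells, and do this three times independently to distinguish handling from noise.
5. Fit lag = a − b × log10(concentration) and compare slopes, because the lowest concentrations shift most and defeat a fixed correction. Assign lot values from the straight part of the fresh CSF curve.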